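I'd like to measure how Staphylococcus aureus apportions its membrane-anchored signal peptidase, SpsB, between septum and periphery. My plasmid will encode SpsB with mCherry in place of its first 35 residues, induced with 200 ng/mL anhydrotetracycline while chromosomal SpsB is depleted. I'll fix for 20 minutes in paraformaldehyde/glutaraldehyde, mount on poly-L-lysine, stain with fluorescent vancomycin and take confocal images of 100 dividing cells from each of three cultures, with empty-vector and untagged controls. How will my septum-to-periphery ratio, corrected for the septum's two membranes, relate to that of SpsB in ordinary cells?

Any mCherry fusion raises the question of whether the tag shifts the protein, but here the larger issue is what the tag replaces. SpsB is held in the membrane by a single N-terminal transmembrane segment, which lies within those first 35 residues. That segment also places the catalytic domain outside the cell. mCherry supplies neither an anchor nor an export signal, so your fusion should remain in the cytoplasm.

You would see filled cells, perhaps with a dimmer line where the septum divides them. Confocal blur would still give you measurable intensities at the septum and periphery, but these would reflect nearby cytoplasm, and halving the septal value would correct for membranes that the protein does not occupy. The empty-vector and untagged controls cannot repair this.

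The fusion also cannot reach the cleavage sites on the outer face of the membrane. Because SpsB is essential, depleting the chromosomal copy should leave the cells with failing secretion and impaired growth.

Instead, fuse mCherry through a short linker to the N terminus of full-length SpsB. Confirm that this stays intact and supports growth during depletion, then image near native expression levels.

As designed, your ratio will have no useful relationship to that of normal SpsB, because it will describe a soluble protein in SpsB-depleted cells.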